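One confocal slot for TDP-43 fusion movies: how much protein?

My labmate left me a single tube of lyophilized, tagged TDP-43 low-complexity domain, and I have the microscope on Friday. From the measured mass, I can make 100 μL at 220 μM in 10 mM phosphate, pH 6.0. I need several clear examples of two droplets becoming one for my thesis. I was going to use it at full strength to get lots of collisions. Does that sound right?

At full strength you could wrongly conclude that your protein cannot form liquid droplets. This domain can stall at high concentration as submicron droplets that never merge, even before you have focused. The tube may also look fairly clear despite being far above saturation, because such small droplets scatter weakly.

Aim for about 40 μM, which means 550 μL for your tube. That gives you the best chance of fusing droplets a few micrometers across. The window is narrow: expect fewer events at half that concentration and mostly sticking by around 100 μM.

Confirm that the final pH is 6.0, as the powder may carry acid, and image promptly. Run thioflavin T on an aliquot to check that you are filming within its lag phase. If you have already made the concentrated solution, dilute it with identical buffer and wait several minutes. It may actually turn cloudier as droplets grow.

Treat 40 μM as a starting point, since it rests on sparse observations of one construct. If possible, compare small aliquots at 20, 40 and 80 μM at equal ages.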